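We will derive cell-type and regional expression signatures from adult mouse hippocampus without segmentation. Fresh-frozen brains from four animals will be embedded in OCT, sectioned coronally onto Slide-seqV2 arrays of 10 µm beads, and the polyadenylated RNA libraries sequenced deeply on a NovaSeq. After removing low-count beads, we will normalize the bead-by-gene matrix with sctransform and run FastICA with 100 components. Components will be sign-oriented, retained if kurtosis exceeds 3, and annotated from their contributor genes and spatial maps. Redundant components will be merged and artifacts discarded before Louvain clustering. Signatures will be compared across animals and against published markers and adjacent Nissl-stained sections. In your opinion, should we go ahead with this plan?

Following a transcript from the brain to a bead, I see few opportunities for it to change or wander. Freezing halts transcription and greatly slows degradation, and the cells avoid the warm dissociation that induces stress genes. When the section thaws onto the array, RNA can diffuse a little before capture. That may blur neighboring cells, but it should be minor at the scale of hippocampal layers and subfields.

A 10 µm bead will often collect RNA from more than one cell. That would worry me if beads were being treated as pure cells, but ICA allows several expression programs to contribute to each bead. Normalization makes the mixing only approximately linear, and neighboring cell types are not truly independent, so some components may remain composite. Dendritic transcripts will also be captured far from their cell bodies. Since the aim includes regional signatures, and annotation uses both genes and maps, a neuropil component can be recognized for what it is.

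Could the kurtosis filter discard real biology? It favors components that are strong in a minority of beads, which describes the pyramidal subfields, dentate granule layer, interneurons and most glial populations. A broad, smooth gradient could be lost, but that is a modest limit on this aim. One hundred components may split real programs or fit noise in sparse counts, although merging and artifact removal address this before clustering. Sign orientation resolves ICA's arbitrary polarity.

Finally, dense cell layers yield more RNA than neuropil, so count filtering and depth effects could shape the maps. Sctransform reduces the depth dependence, while the Nissl sections, known markers and comparison across animals should expose patterns caused by damaged tissue or an uneven array.

I would go ahead as planned. I am fairly confident that the risk of misleading major signatures is low, though rare or closely intermingled subtypes may remain unresolved.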